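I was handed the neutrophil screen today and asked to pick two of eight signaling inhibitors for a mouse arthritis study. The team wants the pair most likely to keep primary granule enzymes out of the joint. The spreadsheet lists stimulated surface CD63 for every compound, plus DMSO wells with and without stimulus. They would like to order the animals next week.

I could discard our best blocker using this sheet. Depending on the pathway, CD63 can stay around half its stimulated level with myeloperoxidase release abolished. A compound that lowers resting CD63 could also look undeservedly good. The evidence is narrow, so I'll check our compounds directly.

I need supernatant myeloperoxidase from each compound with and without stimulus, in three independent runs at minimum. I'll score 100 × (1 − compound rise / DMSO rise), taking each rise from its own baseline. After dropping anything toxic, I'll nominate the top two on that score.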